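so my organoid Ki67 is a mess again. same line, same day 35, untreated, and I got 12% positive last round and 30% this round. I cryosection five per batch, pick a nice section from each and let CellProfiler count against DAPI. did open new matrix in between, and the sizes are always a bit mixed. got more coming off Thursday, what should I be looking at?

I'd look first at which sections you're picking. Ki67 usually concentrates near the surface or in progenitor zones, so a glancing cut or a small organoid can score far higher than the middle of a large one. With one chosen section each and mixed sizes, that alone could give you 12% versus 30%.

Before Thursday, plot each organoid's percentage against section diameter, colored by batch. If both batches follow one trend, size or cutting depth is the likely explanation. Then rescore just the outer 100 µm. If the gap closes, the difference was mostly how much core you included.

Next, check the counting. Overlay the CellProfiler outlines and hand count about 200 nuclei in a few blinded images per round. Merged nuclei, dead nuclei in the denominator or a threshold that shifts with staining can all move the result. If you have spare sections, restain both rounds together and image them with identical settings. A gap that vanishes then was technical.

The matrix is my third suspect, and becomes more plausible if the gap survives those checks. See whether it was a new lot or just a new vial. Thursday's batch can't settle that unless it was grown in both, so split a future batch between old and new if you have any left. Ordinary batch differences in maturation could look the same, which a differentiation marker would help reveal.

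On Thursday, photograph and measure them all, then take eight to ten at random within a preset size range. Harvest at a consistent time after feeding and keep fixation identical. Cut serially and score three to five evenly spaced sections from a random start, pooling positive and total viable nuclei into one value per organoid. Embedding several in one block saves a lot of cutting.

If it still swings, dissociate a pool for Ki67 or EdU flow cytometry, and always compare treatments with controls from the same batch, across at least three batches.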